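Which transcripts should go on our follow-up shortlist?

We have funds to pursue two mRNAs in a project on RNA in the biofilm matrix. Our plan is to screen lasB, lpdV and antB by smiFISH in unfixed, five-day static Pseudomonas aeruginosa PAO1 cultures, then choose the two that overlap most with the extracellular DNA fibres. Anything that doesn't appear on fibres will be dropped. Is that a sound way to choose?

Most people would hybridise the intact biofilms and discard the blanks. That would cost you lasB, whose probes give no signal on these fibres until the DNA is partly digested. Incubate every screening sample in 0.1 mg/mL DNase I at 37°C for half an hour, then rinse before probing. Expect lasB intensity to climb about fivefold, with fibres still there to score against. Probes for lpdV and antB also label digested fibres, with less colocalisation, though their gain needn't match. Draw up your shortlist from the digested samples.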